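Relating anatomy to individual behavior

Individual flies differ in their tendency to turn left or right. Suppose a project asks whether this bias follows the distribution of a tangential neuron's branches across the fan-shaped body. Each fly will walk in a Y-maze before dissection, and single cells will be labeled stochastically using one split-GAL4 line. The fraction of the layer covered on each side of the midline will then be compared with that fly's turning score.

Confirm through an independent source that the neuron really has partial arbors before treating coverage as a trait of the individual. The first choice is a second driver that labels an identifiable example of the cell, preferably with the same reporter and no hemidriver in common. If no such driver exists, try an electron microscopy reconstruction. It can establish that a partial form occurs, but one brain says little about the differences between flies on which this project depends.

The obvious alternative is to score more animals from the original line, but they would all carry any distortion it introduces. In at least one Drosophila split-GAL4 line, fan-shaped body arbors occupy only part of a layer. They are reported to end short by differing amounts, in cell types that appear complete in other lines. Such differences could pass for individuality. Whether a new line behaves this way has to be checked, and natural variation is also a real possibility, since coverage varies widely in a family of neurons linking the asymmetrical body to the fan-shaped body.

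To assess the line, use existing images where available and find any known layer-spanning types that it labels. Calculate coverage for single cells as arbor width divided by layer width. Repeat for the same types in an unrelated line, using the same reporter and several brains from each. Lower coverage in the experimental line means that the target's extent may be underestimated. Full coverage makes a general fault unlikely, but the target still needs its own confirmation. If there are no reference types, proceed directly to the independent source.

Meanwhile, describe the partial form as putative and give the line and number of examples. Model the circuit with both the measured arbors and full-width ones. An explanation of turning that needs uneven coverage will not survive both versions, so reserve that claim until the anatomy is reproduced, and image the second driver before starting the large behavioral screen.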